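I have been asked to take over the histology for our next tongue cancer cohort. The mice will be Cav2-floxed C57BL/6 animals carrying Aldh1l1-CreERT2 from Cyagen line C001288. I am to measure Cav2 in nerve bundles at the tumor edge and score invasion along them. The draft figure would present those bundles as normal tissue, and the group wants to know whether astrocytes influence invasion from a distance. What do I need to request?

I can't present those bundles as normal. This driver can lower Cav2 in tongue nerves, probably through Schwann cell recombination, although indirect effects could contribute. I'll treat them as affected even if some staining remains.

That means requesting Cre-negative floxed littermates given the same tamoxifen. I'll outline nerves with an independent marker so I don't miss dim ones, then compare background-subtracted glial intensity, one average per mouse.

This cross alone can't single out astrocytes, so I'll attribute any difference in invasion to Cav2 deletion in Aldh1l1-expressing cells as a group.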